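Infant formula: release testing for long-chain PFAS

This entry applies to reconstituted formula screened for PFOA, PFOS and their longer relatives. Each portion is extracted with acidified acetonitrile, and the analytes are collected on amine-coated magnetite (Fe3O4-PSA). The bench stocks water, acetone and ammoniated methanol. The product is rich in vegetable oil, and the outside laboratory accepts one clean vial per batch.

Most analysts would rinse away the oil with acetone and submit an ammoniated methanol eluate, as with a weak anion-exchange cartridge. On these particles, that rinse can carry off most of the PFAS, making a contaminated batch look clean.

1. Centrifuge the extract, freeze the supernatant at −20 °C for an hour and filter it, so that fat is removed before loading.
2. Dilute 1 mL twentyfold with water and set the pH to 6, which keeps the coating positively charged.
3. Vortex with 20 mg of particles for ten minutes, then apply the magnet. Longer contact can lower recovery.
4. Sonicate in 2 mL of acetone for 30 seconds and **keep this liquid**, because elution needs no base.
5. Remove the particles, evaporate nearly dry under nitrogen and redissolve in 200 µL of methanol. Submit in PTFE-free polypropylene to avoid contamination.

Support for this procedure is limited to milk and one source of particles. First measure every fraction from spiked formula and blanks, adding labelled standards after elution so that losses remain visible.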